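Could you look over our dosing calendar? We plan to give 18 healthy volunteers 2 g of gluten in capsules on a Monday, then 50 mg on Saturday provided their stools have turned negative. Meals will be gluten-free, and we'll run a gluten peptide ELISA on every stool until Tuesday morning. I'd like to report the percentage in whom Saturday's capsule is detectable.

Move Saturday's capsule, because negative stools won't establish that Monday's gluten has cleared. After 2 g, peptides often appear on and off, occasionally resurfacing near the one-week mark after days of negatives, as strongly as after a fresh 50 mg.

Provisionally allow Monday's dose eight days. That covers your entire follow-up, so anyone positive after Saturday's capsule would be "indeterminate, possible carryover", and you would need percentages with and without them counted as detections.

Give the 50 mg first, collect through its three-day window, and only then give the 2 g.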